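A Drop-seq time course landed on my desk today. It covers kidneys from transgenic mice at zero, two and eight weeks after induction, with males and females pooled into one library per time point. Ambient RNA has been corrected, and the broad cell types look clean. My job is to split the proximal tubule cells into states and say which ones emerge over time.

I should exclude Cmss1, Cdk8, Gm42418 and Malat1 from the variable genes, and search the whole kidney for other genes that follow the library. Cmss1 and Cdk8 can be high in every cell type of one preparation, even after ambient correction. Standard lists miss them, and here that could pass for a state emerging at week eight.

First, I'll add those four to the mitochondrial, ribosomal, sex and dissociation genes, checking the symbols against our annotation. I'll also consider the transgene and any pseudogenes, which could separate cells by induction alone.

Second, while I still have tubule, endothelial, stromal and immune cells together, I'll compare each pair of libraries within each type. I'll flag genes with an absolute log2 fold change above 1 and the same sign in every type.

Third, I'll read the hits. A handful with nothing in common suggests an artifact and goes into `exclude`. An interferon response or similar program may be real and stays.

Fourth, I'll run this on the tubule subset before scaling and PCA, leaving the counts intact:

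```r
pt <- FindVariableFeatures(pt, nfeatures = 3000)
VariableFeatures(pt) <- head(setdiff(VariableFeatures(pt), exclude), 2000)
```

Fifth, I'll cluster with and without the exclusions and compare loadings, markers and library composition. Real states should persist with coherent markers. The same genes remain suspect in differential expression.

Sixth, I'll assign sex from Xist and Y-linked counts and check that each time-specific cluster contains both. A cluster from one sex in one library, with Cdkn1a and Fkbp5 also raised in another cell type, may reflect one stressed animal. If I remove it, I'll report that.

The case against these particular genes is observational, so my second step will show whether it applies here. Induction could also shift genes throughout the kidney, and only replicate libraries can firmly distinguish that from batch.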